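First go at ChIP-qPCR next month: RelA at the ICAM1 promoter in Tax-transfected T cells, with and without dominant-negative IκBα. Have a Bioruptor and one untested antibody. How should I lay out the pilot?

Make the pilot a test of shearing and the antibody, using untransfected cells with and without TNF (20 ng/ml, 30 minutes), so poor transfection can't confuse the result.

Fix in 1% formaldehyde for 10 minutes and quench with 125 mM glycine. Try 10, 20 and 30 Bioruptor cycles on high, 30 seconds on and off, kept cold. Reverse the crosslinks, run a gel and choose the fewest cycles giving 200 to 500 bp.

Use about five million cells per IP with 2 or 5 µg of antibody, plus matched IgG, saving 2% as input. Amplify the ICAM1 κB site, the NFKBIA promoter as a positive control and a gene desert. Look for TNF-dependent enrichment of roughly fivefold or more over the desert, calculated from percent input. If NFKBIA fails, try 2 mM DSG for 45 minutes before formaldehyde and recheck shearing, then switch to a ChIP-validated antibody.

Once that works, compare empty vector, Tax, and Tax plus dominant-negative IκBα at equal total DNA. Check transfection efficiency beforehand, since untransfected cells dilute the signal. Blocking NF-κB can destabilize Tax in T cells, so a weaker RelA signal could partly reflect less Tax. This may not happen in your cells, so blot for Tax in an unfixed aliquot of each culture. If it falls, add a Tax-only sample with less Tax plasmid to match the protein level.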